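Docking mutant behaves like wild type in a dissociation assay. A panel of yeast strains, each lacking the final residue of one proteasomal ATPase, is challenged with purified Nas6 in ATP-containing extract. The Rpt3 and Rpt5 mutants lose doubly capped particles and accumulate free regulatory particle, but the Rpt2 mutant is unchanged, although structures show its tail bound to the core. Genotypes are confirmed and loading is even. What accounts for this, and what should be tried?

Most likely, removing one residue has not fully undocked the Rpt2 tail. That deletion is enough to sensitize Rpt3 and Rpt5 mutants to Nas6, but Rpt2 can tolerate it, possibly because the conserved tyrosine of its HbYX motif still contacts the pocket. Structures show contact rather than binding strength, and Rpt2 may also be a weaker anchor than the other two.

First remove the whole three-residue HbYX motif. The strain is viable and retains enough 26S to assay. Then titrate Nas6 against wild type and both Rpt2 mutants, with Rpt5 as the positive control, since a single dose can hide a modest defect. Expect the full deletion to lose doubly capped particles and gain free regulatory particle, though less than the Rpt3 and Rpt5 mutants do.

Also compare peptide hydrolysis with and without 0.02% SDS, normalized to proteasome amount, because Rpt2 may matter more for gate opening. If everything remains normal, a salt challenge tests stability independently of Nas6.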